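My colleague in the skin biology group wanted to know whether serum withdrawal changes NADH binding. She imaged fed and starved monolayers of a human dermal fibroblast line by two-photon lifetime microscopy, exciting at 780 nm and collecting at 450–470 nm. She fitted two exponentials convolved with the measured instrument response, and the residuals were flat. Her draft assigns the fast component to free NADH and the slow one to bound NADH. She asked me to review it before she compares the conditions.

These cells are dermal fibroblasts, which lack keratin, so her assignment is reasonable. In keratin-rich cells such as keratinocytes, keratin's roughly 1.5 ns fluorescence can be counted as bound NADH despite an excellent fit, especially with excitation from about 780 nm upward. Those cells call for 720–750 nm and keratin controls. Her cultures have no such source, so there is no reason to repeat the imaging. She should go ahead, divide the fast amplitude by the slow one, and compare that free-to-bound ratio across replicate fed and starved cultures.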